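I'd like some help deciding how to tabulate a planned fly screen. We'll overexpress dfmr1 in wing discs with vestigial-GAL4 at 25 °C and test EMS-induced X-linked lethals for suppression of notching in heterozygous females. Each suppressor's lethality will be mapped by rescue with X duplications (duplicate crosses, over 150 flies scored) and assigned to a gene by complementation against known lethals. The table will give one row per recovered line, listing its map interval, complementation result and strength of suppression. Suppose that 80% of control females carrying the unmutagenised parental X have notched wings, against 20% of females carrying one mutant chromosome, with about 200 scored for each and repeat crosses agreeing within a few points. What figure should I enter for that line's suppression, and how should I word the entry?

Let's put the counts side by side: about 160 of 200 controls are notched, against 40 of 200 mutant carriers. That is a 60-point drop with a standard error of about four points, and the repeats agree. Neither frequency is at a limit. Selective death could mimic suppression, but we would need to lose about fifteen of every sixteen notched carriers, which is implausible without a conspicuous shortage of that class.

Could the effect be peculiar to this allele, or come from another EMS hit? Either is possible, since duplication rescue and complementation locate the lethality without proving that the same lesion suppresses notching. That would matter if we claimed that losing the gene generally suppresses dfmr1. Our rows describe individual lines, however, so the figure holds either way.

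We should enter 75% suppression, calculated as (80 − 20)/80, and word it: “Dominant suppression of notching in females heterozygous for this mutant X: 20% notched versus 80% with the parental X (75% relative reduction, 60 percentage points; about 200 scored per genotype; vestigial-GAL4-driven dfmr1, 25 °C).” We can label the interval and complementation columns as referring to the lethal mutation.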